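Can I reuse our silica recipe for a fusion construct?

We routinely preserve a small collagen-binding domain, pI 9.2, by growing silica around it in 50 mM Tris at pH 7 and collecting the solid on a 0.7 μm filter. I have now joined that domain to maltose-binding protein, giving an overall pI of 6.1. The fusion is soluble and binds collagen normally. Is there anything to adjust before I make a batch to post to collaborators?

Yes, change the buffer to 50 mM glycine at pH 7.4. Remove the Tris, leave out additives and follow the pH during the reaction, because buffering will be very weak.

Success with the basic domain does not carry over reliably to the fusion. At an overall pI of 6.1, particles grown in Tris may stall at tens of nanometres and run straight through your filter. Poor attraction to anionic silica is the likely, though unproven, reason. In glycine, nearly all of such a protein can end up in the solid.

That advice rests on few proteins, and some near-neutral ones do work in Tris. Test 1 mL portions at 1 mg/mL in glycine, your usual buffer, and your usual buffer plus 20 mM calcium chloride, alongside blanks without protein. Give them one hour with prehydrolysed tetraethyl orthosilicate at 1:50, pellet at 14,500 × g and rinse with water. Divide the protein mass in supernatant plus rinse by the input, subtract from one, and choose the highest value. Avoid rescuing Tris with magnesium, which can add solid without trapping much fusion.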